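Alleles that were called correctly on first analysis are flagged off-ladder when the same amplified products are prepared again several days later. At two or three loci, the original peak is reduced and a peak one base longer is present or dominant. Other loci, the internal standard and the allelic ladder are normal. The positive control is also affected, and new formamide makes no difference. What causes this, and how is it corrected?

The likeliest cause is addition of a second nontemplated base during storage. Correctly called alleles normally already carry one extra A, but Taq remains active after PCR and, with leftover dNTPs, can add another even in the refrigerator, and faster at room temperature. The longer form falls outside the bins and can eventually replace the true allele, so even a single clean peak may be wrong. The efficiency depends on the unlabeled primer's 5′ sequence and the master mix, so only some loci and kits are affected. The ladder and internal standard were not stored in active PCR mix, whereas the positive control was, and new formamide cannot reverse a change in the DNA.

To confirm it, amplify the positive control afresh and divide it. Inject one portion immediately, hold one at 60°C for 45 minutes before injection, and keep one refrigerated and one frozen for several days. Growth of the longer peak in the heated and refrigerated portions, with the frozen one unchanged, strongly supports continued Taq activity.

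The first calls stand if their controls passed. For samples needing a repeat, reamplify from the extract and inject promptly. Freeze spare product at -20°C in the dark as soon as cycling ends, avoiding long holds in the cycler. If refrigeration is unavoidable, immediately add three volumes of formamide, or column-purify an aliquot to remove polymerase and dNTPs. EDTA in excess of the magnesium, about 3 mM final, also stops the reaction, although the extra salt can weaken injection. If no extract remains, rely on the first trace. Blunting with T4 DNA polymerase would also remove the normal A, leaving alleles one base short.

For an in-house assay, use only enough Taq and final extension to eliminate the peak one base below the allele, since more of either promotes the second addition. Primer tails meant to encourage adenylation can do the same, so try removing them at the affected loci, or changing the unlabeled primer's 5′ G or A to T. After a primer change, recheck A-tailing and rebuild the ladder and bins to match. If you use a commercial kit, check that the ladder, panel and bin versions match it and send both traces to the supplier. Avoid widening the bins, which would hide real one-base microvariants.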